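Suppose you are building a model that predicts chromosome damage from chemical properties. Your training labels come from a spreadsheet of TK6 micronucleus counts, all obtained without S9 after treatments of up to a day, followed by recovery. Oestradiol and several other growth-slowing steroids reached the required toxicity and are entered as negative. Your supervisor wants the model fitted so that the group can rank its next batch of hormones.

Fit it now, and you may teach it that active steroids are harmless. One day of oestradiol can yield a false negative despite toxicity, and recovery cannot stand in for continued exposure. Mark those labels unresolved. Request repeats that add 48 hours of treatment, washout and 23 hours in cytochalasin B, with time-matched controls and concentrations reaching about 50% relative population doubling. Restore a negative label only if every schedule is valid and negative. The evidence is thin and specific to oestradiol, so let each steroid's retest decide its label.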